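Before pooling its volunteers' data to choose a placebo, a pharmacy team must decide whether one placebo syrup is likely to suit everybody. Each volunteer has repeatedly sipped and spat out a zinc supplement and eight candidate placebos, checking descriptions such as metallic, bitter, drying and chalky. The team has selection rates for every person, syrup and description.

Suppose two syrups differ by an amount x, which one person records under "drying" and another under "chalky." Their changes are (x, 0) and (0, x). The cross-product is zero, with or without baseline removal, so comparing words would wrongly discourage pooling. Yet both changes have length |x|.

Hence, compare lengths. Within each person, calculate Euclidean distances between the syrups' rows of rates, then correlate the 36 unique distances across people. If they agree, scale each list by its maximum and average. Choose the candidate nearest the supplement, confirming by blind tasting.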